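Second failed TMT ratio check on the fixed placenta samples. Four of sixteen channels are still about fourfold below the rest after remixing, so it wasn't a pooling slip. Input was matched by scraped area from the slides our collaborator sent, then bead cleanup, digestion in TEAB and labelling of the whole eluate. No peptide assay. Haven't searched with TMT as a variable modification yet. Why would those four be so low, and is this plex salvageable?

Those four most likely contained less peptide. Area is a poor measure of input in placenta, where villous density and blood content vary, and fixation or staining can change recovery. The plex is probably salvageable if they labelled properly.

First, search your existing ratio check with TMT variable on lysines and peptide N termini. Unlabelled peptides have no reporter, so also check whether partially labelled peptides are enriched in those channels. Better still, run a little of each unpooled sample beside a good one.

1. Low signal with labelling above about 95% means low input. Ask your collaborator whether those slides differed in staining, thickness, fixation or age, and check whether they shared a cleanup batch. If they were H&E stained, reducing and alkylating in the lysate can cost most of the peptide, so do both after the bead washes in any remake. For this plex, add about four times as much of those channels, or make a smaller pool matched to the weakest.

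2. Plenty of unlabelled peptide means a labelling failure, usually from hydrolysed reagent, low pH or Tris carryover. Desalt the unpooled material to remove hydroxylamine, dry it and redissolve in 100 mM TEAB, pH 8.5. Relabel with fresh reagent of the same channel, then quench and recheck.

3. Low signal with many more missed cleavages suggests poor digestion or crosslink reversal. Extract spare sections in SDS and Tris at 95 °C for 60 to 90 minutes, wash thoroughly on the beads and digest again.

If your remix already included extra volume and those channels barely rose, they may be nearly empty, showing mostly isotopic spillover from other tags. Remake those four with the same tags, and hold off pooling the rest.

If nothing remains, run the plex with impurity correction and normalisation, using SPS-MS3 if available. A fourfold deficit is usually tolerable for abundant proteins, but exclude poorly labelled channels. Check whether the four share a biological group, since their poorer measurements could mimic an effect.

Next time, run a fluorometric peptide assay before labelling and pool only a few percent for the ratio check.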